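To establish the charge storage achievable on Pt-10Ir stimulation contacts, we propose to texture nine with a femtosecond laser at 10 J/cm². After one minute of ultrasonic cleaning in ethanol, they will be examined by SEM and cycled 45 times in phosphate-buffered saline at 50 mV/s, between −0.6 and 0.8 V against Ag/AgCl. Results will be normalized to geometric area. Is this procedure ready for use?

Reviewer's response. Many readers would worry about electrolysis inflating the charge, but your limits are the accepted water window. I would look harder at the assumption that cleaning removes only dirt. Separation favors whatever clings most firmly, so the survivors give an incomplete picture. A washed myosin preparation can retain its tightest partner yet lack the calmodulin that the motor needs, probably because that partner rinses away.

Your pillar cores will survive, but some of their charge-storing relief may not, and you would report too low a figure as the achievable one.

Please revise that step. On this texture, even a minute of ultrasound can dislodge 5–10 µm pieces and depress both charge storage and capacitance, without the later micrographs looking wrong. Substitute a CO₂-snow jet at about 30° to the stage. It is similarly stabilizing and generally spares more performance, though spraying after lasing still takes pieces up to 2–4 µm. Spray three contacts after lasing, imaging the same sites before and after. Spray three during lasing, which can perform better at this fluence, and leave three uncleaned. Then run your cycling, image again, and compare charge storage among the stable surfaces.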